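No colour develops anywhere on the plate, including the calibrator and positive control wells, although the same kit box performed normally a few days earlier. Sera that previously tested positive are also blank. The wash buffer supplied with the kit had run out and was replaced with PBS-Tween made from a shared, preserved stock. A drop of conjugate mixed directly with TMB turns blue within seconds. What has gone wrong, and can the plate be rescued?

The preserved stock almost certainly contains sodium azide, which inhibits HRP. Your drop test works because that conjugate never met the wash buffer.

1. Check the stock label, or dilute conjugate in suspect and azide-free buffers and add each to TMB. Only the azide-free one should turn strongly blue.
2. Make fresh azide-free PBS with 0.05% Tween 20, and flush the washer and bottles.
3. If you haven't added stop solution or let the wells dry, wash five times, repeat the conjugate step with fresh reagent, wash and develop. The captured material should still be bound.
4. If you have added acid stop, start again with new strips.

Treat rescued results as provisional even if the controls pass, and rerun anything you need to report.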